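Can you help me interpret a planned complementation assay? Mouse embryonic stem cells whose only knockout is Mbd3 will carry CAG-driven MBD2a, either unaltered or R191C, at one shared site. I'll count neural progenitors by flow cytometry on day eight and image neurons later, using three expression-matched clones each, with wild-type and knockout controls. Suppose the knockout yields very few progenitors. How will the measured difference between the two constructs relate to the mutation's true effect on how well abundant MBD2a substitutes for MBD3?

MBD2 and MBD3 occupy the same position in NuRD, so abundant MBD2a can fill complexes left vacant by the knockout. The cells still make their own MBD2, which could mask a difference if it supported much differentiation. However, the knockout's very low yield shows that it does not. It is also common to both sets of clones, and CAG-driven protein should largely outcompete it.

With site and expression matched, the measured difference should therefore reflect the mutation's true effect on substitution, within clone-to-clone variation. Express each rescue as a fraction of the gap between knockout and wild type. More progenitors with R191C means that it improves substitution, and fewer means that it impairs it.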